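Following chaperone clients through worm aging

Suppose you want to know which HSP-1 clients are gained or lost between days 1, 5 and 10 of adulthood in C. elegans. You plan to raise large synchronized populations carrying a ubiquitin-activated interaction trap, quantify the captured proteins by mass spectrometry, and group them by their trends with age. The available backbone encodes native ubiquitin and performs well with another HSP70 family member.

1. Make a K48R ubiquitin fusion of HSP-1 as your first choice, and a wild-type fusion for comparison. Family resemblance is an unsafe guide: in human U2OS cells HSP70 traps well with both, whereas HSC70 gives hundreds of partners with K48R and almost none with wild-type. Worm HSP-1 may or may not share that sensitivity.
2. Pair each fusion with an otherwise identical ΔGG control. Deleting the last two glycines blocks conjugation and reveals background binding.
3. Express all four in worms and blot them together, to see bait abundance and conjugate ladders.
4. Purify small batches and measure known partners against each control. This tests capture directly, so you can choose a construct without working out why a poor one fails.
5. Confirm enrichment before raising the aging populations. An almost empty client list cannot support age trends, and would not show that HSP-1 has few clients.
6. Use one design at every age, so that time points are comparable. Commit the cohorts to K48R unless wild-type performs about as well or better in step 4.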